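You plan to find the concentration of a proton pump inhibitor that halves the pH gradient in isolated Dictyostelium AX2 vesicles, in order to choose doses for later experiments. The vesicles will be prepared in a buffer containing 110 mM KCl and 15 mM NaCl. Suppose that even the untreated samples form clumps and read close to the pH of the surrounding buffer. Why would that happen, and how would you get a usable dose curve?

These vesicles aggregate and lose acidity when isolated above about 25 mM monovalent ions, leaving little gradient for an inhibitor to reduce. The mechanism is unsettled. Protons might leave in exchange for outside cations, or clumped vesicles might leak after pelleting and resuspension, but neither idea has been tested.

Start again in 20 mM HEPES/Tris pH 7.3, 210 mM sucrose, 6 mM K₂SO₄, 6 mM NaCl, 1 mM MgCl₂ and 1 mM dithiothreitol. Quick differential centrifugation at 4 °C in this mixture gives mildly acidic vesicles. ATP has not been shown to salvage a salt-exposed preparation.

The effect varies from one laboratory to another, so confirm it in yours. Divide three FITC-dextran-loaded batches between the buffers, holding osmolarity, pH and timing equal. Look for clumps, wash, and immediately measure pH in the low-salt buffer with and without 1 mM ATP, giving each preparation a 2 µM nigericin control. This identifies a harmful buffer but cannot separate the two explanations.

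If neither preparation is more acidic than its control, troubleshoot the isolation and assay. If the KCl buffer repeatedly raises clumping or pH, build your dose curve with the sucrose preparation.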